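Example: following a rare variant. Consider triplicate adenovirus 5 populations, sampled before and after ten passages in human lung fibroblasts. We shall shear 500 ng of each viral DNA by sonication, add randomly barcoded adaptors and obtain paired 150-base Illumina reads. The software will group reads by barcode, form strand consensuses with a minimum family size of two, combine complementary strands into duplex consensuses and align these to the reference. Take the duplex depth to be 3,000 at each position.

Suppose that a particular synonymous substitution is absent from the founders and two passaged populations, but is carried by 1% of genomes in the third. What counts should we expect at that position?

Each duplex consensus represents one original double-stranded fragment, so a depth of 3,000 samples about 3,000 genomes at this position. The issue is whether a fragment's base, or its chance of being counted, changes along the way.

A variant molecule is extracted, stored, sheared, end-repaired, ligated and amplified just like its neighbours. One substitution makes essentially no difference to those steps or to alignment of a 150-base read. During handling and sonication, a reference molecule may acquire an oxidized or deaminated base, but its partner strand retains the original information and the disagreement is rejected. End repair can occasionally copy such damage onto both strands near a fragment end. Even at a rough error rate of one per million bases, however, this gives only 0.003 false calls at the position.

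A minimum family size of two might also seem permissive. Yet a sequencing error must appear in both reads of one strand and be matched by the complementary error in both reads of the other. With raw errors of roughly one in a thousand, that coincidence is negligible. An early PCR error can take over one family, but still needs a match in the other. Imitating this variant would require one false duplex in a hundred, many orders of magnitude more than is likely.

The third population should therefore give about 30 variant and 2,970 reference duplexes. The sampling standard deviation is about 5.4, so roughly 20 to 41 variant counts would cover 95% of outcomes. The founders and the other two populations should almost always give zero variant and 3,000 reference duplexes. The variant will be clearly detected, although its 30 or so copies may all descend from a single mutation.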